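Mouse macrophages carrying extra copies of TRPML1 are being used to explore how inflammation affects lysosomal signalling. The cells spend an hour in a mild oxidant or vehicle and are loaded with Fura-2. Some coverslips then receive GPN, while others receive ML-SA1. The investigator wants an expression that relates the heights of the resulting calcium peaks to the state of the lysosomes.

A cytosolic Ca²⁺ peak records how far release outruns clearance. For ML-SA1, release passes through TRPML1, so its rate is roughly proportional to N × P × D, where N is channel number, P is open probability and D is driving force. GPN bypasses the channel and approximately reports stored Ca²⁺.

With N unchanged, dividing treated by vehicle gives:

Relative release = relative P × relative D.

Sustained oxidation raises P, and the resulting leak lowers D. Release therefore grows whenever relative P exceeds 1/(relative D). For illustration, tripling P while halving D gives 1.5 times the release. N cancels, so overexpression alone is no reason to predict from store size.

To apply this, record each probe in Ca²⁺-free solution with 1 mM EGTA, keeping ML-SA1 below saturation. Subtract baselines and divide each treated peak by its vehicle peak. A GPN ratio below one with an ML-SA1 ratio above one suggests tonically active, sensitized channels.

The gain can vanish if P is already maximal or D approaches zero. Because the model is rough, check gating in these macrophages by whole-endolysosome patch clamp.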